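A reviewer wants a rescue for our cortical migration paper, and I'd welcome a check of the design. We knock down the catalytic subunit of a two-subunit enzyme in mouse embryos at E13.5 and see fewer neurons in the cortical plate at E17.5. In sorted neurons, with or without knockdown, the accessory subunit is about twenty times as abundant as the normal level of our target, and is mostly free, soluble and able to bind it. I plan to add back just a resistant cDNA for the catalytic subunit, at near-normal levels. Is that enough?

Yes, go ahead with the single cDNA. Restoring one member of a complex can fail when the new protein finds too little partner to keep it folded and working, and in that case you would express both before drawing any conclusion about specificity. Your neurons have a large pool of free, binding-competent accessory subunit that survives the knockdown. A near-normal amount of catalytic subunit will have plenty to assemble with, so a conventional design will answer the reviewer.

1. Verify resistance in cultured cells. The hairpin should deplete the unmodified cDNA's product and spare the recoded one.
2. Put the cDNA under a promoter that is active in the cells carrying the hairpin throughout their migration.
3. Pilot a few closely spaced plasmid concentrations, checking protein levels by staining. Use the lowest that corrects positioning, and stay near the endogenous level.
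4. Prepare four mixes: control hairpin with empty vector, targeting hairpin with empty vector, targeting hairpin with the cDNA, and control hairpin with the cDNA. The last shows whether extra enzyme moves neurons by itself. Match the fluorescent marker and total DNA across them.
5. Electroporate at E13.5, spreading each condition over several litters, and collect at E17.5 as before. A postnatal endpoint could miss a temporary delay.
6. Have someone unaware of the groups count the proportion of labelled cells in the cortical plate, using anatomically matched sections. Average within each embryo, then compare the rescue with both the knockdown and the control.

A return to control values supports an on-target effect and gives the reviewer what was requested. If recovery is partial, revisit dose and timing. If there is none although the protein is properly expressed, take the possibility of an off-target effect seriously and see whether a second, unrelated hairpin reproduces the defect.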